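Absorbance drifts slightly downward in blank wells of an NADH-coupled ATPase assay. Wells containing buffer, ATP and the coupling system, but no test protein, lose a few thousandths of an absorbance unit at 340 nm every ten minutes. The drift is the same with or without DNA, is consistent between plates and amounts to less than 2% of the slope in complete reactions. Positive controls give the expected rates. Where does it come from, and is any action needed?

This is normal background, and no action is needed beyond subtracting the blank slope. The usual sources are:

1. NADH breaks down slowly in solution, faster with warmth, light, lower pH or phosphate buffer.
2. The PK/LDH preparation can carry traces of ATPase or NADH-oxidizing activity.
3. ATP hydrolyzes very slowly on its own, and the coupling system reports the resulting ADP.

Your drift is small, reproducible and independent of DNA, and the positive controls work, so identifying the source would not change your results. Keep two or three blanks on each plate and fit them over the same time window as the samples. Making NADH fresh in mildly alkaline buffer and keeping it dark will help the drift stay low.

It is only worth revisiting if the blank grows or you study a protein so slow that the drift exceeds roughly 10% of its signal. In that case, omit ATP from a blank. Drift that persists points to NADH loss, while drift that stops points to ATP hydrolysis.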